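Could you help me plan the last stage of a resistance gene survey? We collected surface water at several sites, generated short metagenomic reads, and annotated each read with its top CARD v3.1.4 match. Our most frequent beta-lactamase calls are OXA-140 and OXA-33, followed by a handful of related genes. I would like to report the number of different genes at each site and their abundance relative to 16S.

Your list probably contains more names than genes, which would exaggerate richness and understate individual abundances. That CARD release includes two incomplete duplicates of OXA-4, and they are your two leading calls. I suggest this plan.

1. Put your main effort into the references. Align each against its family, and fold any fully contained entry into the longer allele, keeping every candidate if several fit. This points to OXA-4 for your pair, although OXA-1 is the family's usual representative.
2. Repeat the search without discarding ties, and measure the proportion of ambiguous reads.
3. Confirm the candidate in each site's assembly. Require a complete predicted gene that distinguishes it from the closest full-length alternatives.
4. Map reads back to check coverage and diagnostic bases. Related genes stay separate if their differences have independent support.
5. Recalculate richness from the resolved genes. For abundance, count reads once and use (gene reads / gene length) / (16S reads / 16S length).

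Publish the family, allele and merged names together, marking the allele as probable wherever assembly leaves it unsettled.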